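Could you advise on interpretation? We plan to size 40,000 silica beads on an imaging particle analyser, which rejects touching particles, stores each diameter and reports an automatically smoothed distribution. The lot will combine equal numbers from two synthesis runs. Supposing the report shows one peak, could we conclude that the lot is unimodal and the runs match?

Clumps are the usual worry, but your analyser already excludes touching beads. I would look instead at counting peaks on a curve that has been averaged locally. Averaging lowers summits and raises valleys, so two runs of slightly different size could merge, and you would wrongly pass them as matching.

R's default `vioplot` can do this to equal groups about 2.5 within-group standard deviations (SD) apart, even in huge samples, probably by oversmoothing. For your analyser this is only a suspicion, but one smooth peak is insufficient grounds for "unimodal".

Export the unrounded diameters, run `diptest::dip.test(x)`, and inspect a finely binned histogram. A small p-value counts against one mode whatever the report shows. If neither finds anything, write "no evidence of multimodality". Equal Gaussian groups under 2 SD apart really do form one peak, so to claim that the runs match, size a sample of each before blending.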